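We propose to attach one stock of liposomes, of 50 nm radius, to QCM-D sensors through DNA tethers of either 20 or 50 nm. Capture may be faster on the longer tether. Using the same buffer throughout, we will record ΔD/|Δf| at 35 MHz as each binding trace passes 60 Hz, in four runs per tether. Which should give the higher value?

**Review.** Comparing ratios between samples that bind differently made me pause, since a denominator that outgrows its numerator can manufacture a difference. For tethered liposomes, ΔD rises as about |Δf|^0.85, so doubling the frequency shift takes roughly 10% off the ratio. Unequal endpoints therefore call for comparing the prefactors of that power law.

That bias requires the denominators to differ, and here every reading is taken at 60 Hz. Faster capture changes only when the reading is made. Longer tethers give more dissipation at equal frequency shift, so expect the higher ratio from the 50 nm tether, and compare the ratios as proposed.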